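An ecologist adding isotope-labelled ammonium to lake water would naturally assume that the labelled fraction stays put. But microbes release unlabelled ammonium, so the calculated oxidation rate reads low. Replicates agree, because all share the assumption. In general, precision says nothing about an input that was never allowed to vary.

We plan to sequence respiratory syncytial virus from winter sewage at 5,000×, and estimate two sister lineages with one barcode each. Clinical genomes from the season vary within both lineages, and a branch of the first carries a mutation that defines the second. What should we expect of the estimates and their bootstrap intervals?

Again, an assumed composition converts signal into an answer, and passes its error along. The barcodes match the assumed labelled fraction, and the shares match the rate. Reads from that branch should count towards the second lineage, so expect narrow intervals around an overestimate of it, possibly suggesting a takeover. For this virus that remains a suspicion, which simulated mixtures of real genomes in known proportions would test.

Single barcodes can shift abundance between neighbours without depth or bootstraps giving warning. Obtain a complete, lineage-labelled mutation-annotated tree for the season, and select and fit individual haplotypes from it, as WEPP does. Sum by lineage afterwards, pooling the sisters if indistinguishable haplotypes span both. Run both methods on the simulated mixtures, where the haplotype fit should come closer to the truth.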